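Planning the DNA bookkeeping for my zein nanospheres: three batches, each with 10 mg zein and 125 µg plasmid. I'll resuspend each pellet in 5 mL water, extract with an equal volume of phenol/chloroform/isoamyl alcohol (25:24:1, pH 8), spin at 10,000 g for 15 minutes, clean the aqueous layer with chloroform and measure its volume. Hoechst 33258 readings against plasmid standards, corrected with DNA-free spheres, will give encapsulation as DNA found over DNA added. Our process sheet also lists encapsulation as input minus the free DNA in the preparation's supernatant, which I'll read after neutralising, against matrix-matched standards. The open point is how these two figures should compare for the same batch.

Follow the 125 µg from the first spin. It can enter the pellet, remain free, stay suspended in very small spheres or stick to the vessel. The subtraction figure counts everything not detected in the supernatant as encapsulated, so wall losses and any suspended DNA hidden from the dye raise it. With this much plasmid and a well-cleared supernatant, those should be small. Include any washes in the free fraction. Both methods count surface-bound DNA along with enclosed DNA.

The pellet then meets phenol/chloroform, where DNA might stay with zein and be dragged into the interface. To distort your result seriously, that would have to trap tens of micrograms. Zein is hydrophobic and has very few basic residues, so it has little electrostatic hold on DNA at pH 8. Phenol is also a good solvent for it, and 10 mg is a light load for 5 mL. Thorough mixing should dismantle the spheres and leave the DNA in the water. Substantial trapping is unlikely unless you see undispersed pellet or a thick interface.

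Next, some aqueous phase stays behind at each transfer. Leaving 0.25 mL twice loses about 10%, and multiplying by the final recovered volume does not restore it. You can correct using the full aqueous volume or back-extract. Finally, chloroform removes most residual phenol, and the DNA reaches the assay double-stranded at up to about 25 µg/mL, easily read after dilution. Your blanks and standards cover the main background effects.

I would expect the figures to agree reasonably well, with extraction lower by roughly 5–15 percentage points, mostly through handling. Report both, and check that extracted plus free DNA totals roughly 105–125 µg. Blank spheres spiked with plasmid will measure transfer recovery. Only a much larger shortfall would justify digesting the interface with proteinase K and re-extracting.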